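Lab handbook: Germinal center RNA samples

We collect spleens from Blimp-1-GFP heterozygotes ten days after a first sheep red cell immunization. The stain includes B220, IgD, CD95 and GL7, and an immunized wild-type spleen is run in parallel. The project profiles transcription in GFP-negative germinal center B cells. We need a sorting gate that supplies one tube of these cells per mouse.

A strict GL7 gate loses mutated cells when the target expresses Blimp-1, because GL7 appears to fall as Blimp-1 rises. This project takes only GFP-negative cells, so the standard gate is appropriate.

1. Select B220-positive, IgD-low cells to remove most naive B cells.
2. Select CD95-positive, GL7-positive cells, since ordinary germinal center cells carry both markers.
3. Set the GFP threshold on wild-type germinal center cells to account for autofluorescence.
4. Collect cells below that threshold, because they are the population being profiled.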